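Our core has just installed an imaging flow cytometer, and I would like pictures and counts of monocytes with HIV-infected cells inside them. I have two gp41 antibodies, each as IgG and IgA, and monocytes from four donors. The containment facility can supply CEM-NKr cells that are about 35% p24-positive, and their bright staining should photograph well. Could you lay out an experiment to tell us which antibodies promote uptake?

A quick run with those cells could label all four preparations inactive even if they work. Monocytes may fail to engulf CEM-NKr cells, probably because the targets are bigger than they are, and a camera cannot recover uptake that never happened. Ask the facility for infected primary CD4+ T cells, which are smaller.

1. Have the cells isolated from blood by negative selection, stimulated for 48 hours with phytohemagglutinin, and delivered three to four days after infection. Accept 10–40% p24 positivity among live cells. They need not match the line.
2. Dispense 30,000 per well and give them 30 minutes at 37°C with each antibody, spanning 0.05–1 µg/mL. Set up irrelevant IgG, irrelevant IgA, and antibody-free wells too.
3. Introduce 90,000 dye-labeled monocytes, which must express CD89 for the IgA arms. Allow three hours, as images taken before two may show little.
4. Wash and label surface CD3. Only then fix, permeabilize, and label p24.
5. Acquire focused, dye-positive events and draw the p24 boundary from the antibody-free sample.
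6. For each donor and dose, take the percentage of monocytes positive for p24 and subtract the corresponding percentage for the matched irrelevant antibody.
7. Inspect the positive images. Look for a cell-sized p24-positive body enclosed by the monocyte, without surface CD3. A CD3-stained neighbor is merely attached, while small p24 specks may be virions or debris. Expect only a minority of monocytes to contain a target.

Use your first booking for a small titration and time course, with CEM-NKr and primary targets in adjacent wells. Experience with the line differs between laboratories, and size has not been isolated as the cause, so see how it behaves with your own monocytes. Until then, base the antibody comparison on the primary cells.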